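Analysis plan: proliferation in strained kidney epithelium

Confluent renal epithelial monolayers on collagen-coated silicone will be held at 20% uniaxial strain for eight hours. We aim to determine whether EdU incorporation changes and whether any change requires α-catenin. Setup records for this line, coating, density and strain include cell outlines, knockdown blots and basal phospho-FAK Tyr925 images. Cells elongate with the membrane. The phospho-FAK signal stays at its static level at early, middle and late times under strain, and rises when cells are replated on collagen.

The primary analysis will directly compare stretched and static cultures. Such a comparison can mislead when stretch activates focal adhesion kinase (FAK), because its growth signal can offset inhibition from junctions. That circumstance calls for FAK inhibition before and throughout stretch, including in the knockdown groups. Here, strain reaches the cells without raising FAK phosphorylation, and the assay can detect an increase. We will therefore proceed without an inhibitor.

1. We will seed untreated, control knockdown and α-catenin knockdown cells at confluent density and grow them for about 40 hours in normal-calcium medium.
2. Within each group, chambers from one cell preparation will be randomly assigned to stretch or rest and handled side by side.
3. After six hours, all chambers will receive 10 µM EdU for two hours, with strain maintained in the stretched chambers.
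4. We will fix the cells and count labeled and total nuclei in coded images from predetermined positions. Chambers with torn membranes or detached sheets will be excluded before decoding, and all exclusions will be reported.
5. For every group in every experiment, R will equal the stretched EdU-positive fraction divided by the matched static fraction.
6. Using at least four independent experiments, we will estimate mean log R in untreated cells and the paired difference in log R between the two knockdown groups, each with a 95% confidence interval. Fields will not count as replicates.

A response that persists with control knockdown and disappears with α-catenin knockdown will support junction dependence. An R close to one with a narrow interval will be reported as little or no response under these conditions. Findings on junctional load differ among laboratories, so we will use two-sided tests to check its direction in this line.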